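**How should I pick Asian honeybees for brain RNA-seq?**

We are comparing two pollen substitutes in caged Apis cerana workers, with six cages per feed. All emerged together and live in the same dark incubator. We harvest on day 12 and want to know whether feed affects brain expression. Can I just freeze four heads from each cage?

**Best answer:** Relying on equal age is customary, but it misses maturation. Caged Apis mellifera separate into nurse-like and forager-like workers by day 8, with very different brain expression. Check whether cerana does too.

Randomly collect extras and keep their abdomens unwashed. Before choosing brains, profile cuticular hydrocarbons by gas chromatography–mass spectrometry and cluster them with hive nurses and foragers. Forager-like bees should average lighter, with reduced hypopharyngeal glands.

If states appear, match them between feeds and include state as a covariate. If feed changes their frequency, pick randomly and show both adjusted and unadjusted comparisons.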